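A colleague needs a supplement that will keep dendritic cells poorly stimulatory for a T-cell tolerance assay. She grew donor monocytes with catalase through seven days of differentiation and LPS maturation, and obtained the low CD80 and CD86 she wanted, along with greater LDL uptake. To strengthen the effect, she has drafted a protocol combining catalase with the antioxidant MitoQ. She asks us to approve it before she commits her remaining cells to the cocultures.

Hold off, because MitoQ could undo the phenotype she needs. Her recipe assumes that catalase lowers oxidants inside the cells. Over a week, however, medium peroxide can fall by about a third while the intracellular signal rises by half or more, apparently through increased production. If that rise keeps CD86 low, an intracellular antioxidant will bring CD86 back. The evidence is limited, so she should run a pilot.

1. Verify scavenging by assaying supernatants with Amplex UltraRed and peroxidase.
2. Stain the same cultures with CellROX. Subtract each arm's unstained median from its stained median and calculate treated/untreated for each donor. Sample within the first day as well as at harvest, since LDL uptake can change early. Brighter cells do not imply inactive enzyme.
3. Set up the six conditions that decide the recipe: vehicle, MitoQ and the oxidase inhibitor DPI, each with and without catalase. Titrate around 20 nM MitoQ and 10 µM DPI for reduced signal and preserved viability. Measure CD80, CD86 and LDL uptake.
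4. Look for feedback by blocking LDL uptake with antibodies against LRP1 or the LDL receptor, then remeasuring oxidants and markers. A lower signal would suggest that uptake helps sustain it. Titrate in both arms, because 10–15 µg/mL can lower CD80 and CD86 in controls.
5. Check specificity with glutathione peroxidase, allowing for a weaker effect. Include inactivated catalase and test for endotoxin.

If suppressing oxidants reverses catalase's effect, she should omit MitoQ and treat increased intracellular oxidants as the likely driver. If it mimics or enhances the effect, oxidant loss is plausible and the combination is worth trying with T cells.

Neither outcome identifies the oxidant or its source, because CellROX is not specific for H₂O₂ and DPI also inhibits mitochondrial flavoproteins.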